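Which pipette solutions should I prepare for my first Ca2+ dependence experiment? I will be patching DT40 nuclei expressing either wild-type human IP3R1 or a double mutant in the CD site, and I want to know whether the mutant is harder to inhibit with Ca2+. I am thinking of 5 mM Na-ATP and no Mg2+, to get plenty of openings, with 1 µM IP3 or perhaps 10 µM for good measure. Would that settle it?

Using 5 mM Na-ATP to maximize activity is the customary choice, but it can make this mutant shut down just like wild type even though its inhibition is weakened. The defect stays hidden when IP3 goes from 1 to 10 µM. It appears when you lower ATP and look above 10 µM Ca2+, so set things up this way.

1. Make your main series with 100 µM Na-ATP, 1 µM IP3 and no added Mg2+. This is the change that matters most. You will lose little peak activity, so openings will still be plentiful. That ATP level works, though it has not been shown to be the best one.

2. Make a second series with 5 mM Na-ATP and the same IP3.

3. Choose Ca2+ levels covering the wild-type rise, peak and fall in each. The peak is submicromolar at high ATP and moves to about 1–10 µM at low ATP. You could start with 0.01, 0.1, 0.3, 1, 3, 10, 30 and 100 µM, going higher if wild type has not clearly declined.

4. Calculate free Ca2+ for every buffered solution, then measure it. ATP binds Ca2+, so equal additions need not give equal free concentrations in the two series.

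5. Record both genotypes in both series, and compare their open probabilities at the same ATP level.

If activation and peak are similar but the mutant remains more active where wild type falls, its inhibition is weakened. Finding that gap only at 100 µM ATP demonstrates masking without telling you why it occurs. Saturation of ATP's effect on Ca2+ sensitivity is one candidate, and the extra salt is another.

If the curves overlap in both series, write "no defect detected under these conditions" instead of calling the site irrelevant. Begin with the 100 µM solutions, and put both conditions in your figure.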